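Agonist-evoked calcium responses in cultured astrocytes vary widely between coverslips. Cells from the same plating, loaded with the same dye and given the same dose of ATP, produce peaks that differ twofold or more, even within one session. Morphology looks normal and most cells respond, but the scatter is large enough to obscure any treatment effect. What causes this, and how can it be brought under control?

The likeliest cause is inconsistent ATP delivery, together with desensitization by ATP released during handling.

1. Pipetting changes both mixing and shear. Perfuse at a steady 1 to 2 mL/min with a fixed bath volume and inlet position, and rest cells for 10 minutes after mounting.
2. Local density alters receptor expression and coupling. Seed evenly, image comparable fields, and feed at a fixed interval beforehand.
3. Loading and temperature drift through a session. Stagger loading so that every coverslip gets, for example, 30 minutes in 2 µM dye and 20 minutes of de-esterification at the same temperature.
4. A dose near the EC50 magnifies small errors. Run a concentration series using fresh, pH-adjusted aliquots kept on ice.

To separate these, give six coverslips a buffer-only addition, your usual ATP dose, 100 µM ATP after a 10-minute washout, and finally 5 µM ionomycin. A response to buffer indicates mechanical stimulation. Scatter that disappears at high ATP suggests delivery or sensitivity, while scatter that tracks the ionomycin signal points to dye or background subtraction, where fura-2 ratios help.

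If variation persists, give two ATP pulses with an acute treatment between them, and compare the second-to-first ratio against vehicle. For chronic treatments, interleave controls and compare within each plating, treating independent cultures as your replicates.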